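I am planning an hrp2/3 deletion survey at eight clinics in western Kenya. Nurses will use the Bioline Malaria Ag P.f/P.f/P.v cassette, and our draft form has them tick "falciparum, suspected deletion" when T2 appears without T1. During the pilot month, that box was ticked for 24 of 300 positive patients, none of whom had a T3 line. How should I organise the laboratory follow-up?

Change that box first, so that it reads "malaria positive, species unresolved". The T2 line targets falciparum pLDH, but most P. malariae and P. ovale infections appear to trigger it too, while leaving T1 and T3 blank. They then look just like falciparum lacking HRP2, so your form could inflate both falciparum cases and suspected deletions.

1. Have nurses record each line separately and take a dried blood spot before giving drugs.
2. Treat unresolved patients promptly under national guidelines, covering possible falciparum.
3. Count the 24 as malaria, but keep them out of even interim falciparum totals.
4. Test their blood by PCR for falciparum, vivax, malariae and ovale.
5. Send only confirmed falciparum for deletion testing. The other species give no hrp2/3 product either, so skipping identification could seem to confirm a deletion.
6. Recall anyone with ovale to be assessed for relapse prevention.

This cross-reaction has not been seen consistently across laboratories. Before expanding the survey, check it with your own kits by listing the line patterns obtained for each PCR species.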